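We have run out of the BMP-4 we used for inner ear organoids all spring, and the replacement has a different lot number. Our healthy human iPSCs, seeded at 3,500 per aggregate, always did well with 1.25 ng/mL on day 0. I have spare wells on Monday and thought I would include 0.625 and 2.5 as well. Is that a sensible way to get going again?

Bracketing the old dose is customary, but all three conditions could fall short, since another lot may reportedly need as much as 20 ng/mL. Continue doubling up to 20 and add a zero. On day 3, before the aggregates grow too dense, measure their outer epithelium, using three positions each and about ten aggregates per condition. Select the concentration whose average is closest to 36 µm (SD about 6). Thicker means add more, and thinner means use less. Results differ among labs, so back up your selection with day 21 otic marker staining.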